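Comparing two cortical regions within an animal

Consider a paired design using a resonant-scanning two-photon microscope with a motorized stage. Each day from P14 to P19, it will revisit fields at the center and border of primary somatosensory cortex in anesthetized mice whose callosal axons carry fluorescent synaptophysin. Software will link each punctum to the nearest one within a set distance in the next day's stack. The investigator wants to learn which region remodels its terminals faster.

A hasty reading would treat every unlinked punctum as a terminal built or removed, and could mistake a region with more movement for one with more turnover. Although most developing callosal puncta hold still, some move, split or merge within minutes. One that travels beyond the linking distance contributes both a loss and a gain. A size filter cannot rule this out, as about a tenth of large puncta move within five minutes.

How far this raises daily estimates remains unsettled, so begin by testing the software. In both regions, at the youngest and oldest ages, acquire stacks with 1 µm z-steps every 30 seconds for 30 minutes. Give the software only the opening and closing stacks, and compare its calls with 3D tracks through the whole movie. Correct registration or detection first if neighboring puncta shift together or flicker. If false turnover is negligible, extend the test to several hours.

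The movies also describe individual behavior. Define movement as a step faster than 0.1 µm/s, provided stationary jitter falls below this. Report the fraction moving during the first five minutes, dividing small from large at about 2.5 µm. For movers, divide both path length and net displacement by recording time. Give splitting and merging their own rates, each as 100 × events/(puncta × minutes).

The daily stacks yield net density without any linking. Hold the volume and settings constant, and begin with apparent diameters of 0.5–5 µm. Remove sessions showing bone regrowth or a change in mean punctum intensity. Calculate D = count/volume, average it over P14–16 and P17–19, and express the change as 100 × (D₂ − D₁)/D₁. Plot fields separately before pooling, since they can diverge within one mouse. A flat trajectory means that gains and losses balance.

Compare the regions by daily turnover only when false turnover remains negligible over hours. In all other cases, including when movies are unavailable, compare their net density changes.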